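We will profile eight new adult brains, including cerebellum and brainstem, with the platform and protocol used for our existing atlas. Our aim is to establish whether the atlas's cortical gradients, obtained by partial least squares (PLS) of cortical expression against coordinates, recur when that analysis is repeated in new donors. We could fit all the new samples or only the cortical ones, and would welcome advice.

Platform differences are the obvious concern in a replication, but your platform and protocol are unchanged.

I paused longer over learning spatial axes from one fairly uniform part of an organ. Such a part probably shows only a short stretch of trends that are clearer across the whole. That matters when the aim is to explain cortical myelination or glycolysis, where gradients fitted to the whole brain can outperform those fitted to cortex.

They might do so in your donors too, but that cannot change whether the original analysis replicates. Your question is defined by a cortex-only procedure. If you changed both the donors and the structures, a disagreement could come from either.

Take the second option. Fit the cortical samples with the original preprocessing and component count, average the scores within the original parcels, and correlate them with the atlas's scores.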